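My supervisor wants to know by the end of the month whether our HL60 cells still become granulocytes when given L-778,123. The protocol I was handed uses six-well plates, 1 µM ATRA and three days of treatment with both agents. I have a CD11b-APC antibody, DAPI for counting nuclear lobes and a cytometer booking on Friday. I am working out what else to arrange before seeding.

As written, this will probably tell me "blocked" either way. With the drug present throughout, even differentiating cells keep little CD11b on their surface and fail to form lobes. My most important purchase is therefore primers for ITGAM, ITGB2 and JAML.

I'll extract Day 3 RNA from wells given nothing, drug, ATRA with vehicle, or both agents. Once I've checked reference stability, I'll subtract reference Ct from target Ct, subtract the untreated value, and convert that ΔΔCt with 2^(−ΔΔCt). An ATRA-like rise far above the first two conditions means the program is running. To claim a block, I'd need living cells without that rise.

I also want spare wells of both ATRA conditions washed at 24 hours. A single pulse works at 5 µM, but mine is only 1 µM, so I'll pilot the vehicle washout and put ATRA back into both if it fails to differentiate. Then I'll look for surface CD11b and respiratory burst as confirmation. I won't wait for lobes, since they can stay absent after function develops.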